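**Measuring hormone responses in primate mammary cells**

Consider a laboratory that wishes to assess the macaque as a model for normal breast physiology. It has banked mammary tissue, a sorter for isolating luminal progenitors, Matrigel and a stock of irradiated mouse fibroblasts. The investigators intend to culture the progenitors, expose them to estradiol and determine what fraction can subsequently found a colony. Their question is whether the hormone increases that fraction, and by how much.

The most consequential choice is whether fibroblasts share the treatment gel. Feeders are easily regarded as passive support, yet in Matrigel cultures of normal human breast luminal progenitors they produce a nearly twofold increase in colony-forming frequency on their own. Estradiol's additional effect is then real but slight. In densely seeded gels containing only progenitors, it is approximately twofold. Routine co-culture can thus make a substantial response appear trivial.

**Culture and treatment.** The procedure for briefly precultured, sorted human cells supplies the template. Each well of a 96-well plate receives 50 µL of growth factor-reduced, phenol red-free Matrigel and, once this has set, 50,000 progenitors. The first week is spent in phenol red-free SF7 medium supplemented with bovine pituitary extract at 100 µg/mL. For the second, the medium is phenol red-free SF7 containing ethanol vehicle, 10 nM estradiol, or estradiol with 500 nM fulvestrant, a receptor antagonist that eliminates the gain in human cells.

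**Measurement.** Gels are dissociated and the cells transferred to identical colony assays, where feeders are appropriate. Frequency is the colony count divided by the number of epithelial cells plated, and the response is the estradiol frequency divided by the vehicle frequency.

**Local verification.** Laboratories differ in their findings, and the human pattern cannot be assumed for macaques. One sort should therefore supply gels with and without 200,000 feeders, all at the same progenitor density, under both vehicle and estradiol. An elevated baseline accompanied by a diminished response identifies masking.

**Gene expression.** Additional gels are deprived of estrogen for 48 hours before receiving hormone or vehicle. PGR, GREB1, H19 and ESR1 are measured together 24 hours later, with an optional sample on day seven. The panel is only a starting point for feeder-free gels, but a culture should never be dismissed solely because PGR and TFF1 fail to rise.

The assessment of the macaque should rest on dense cultures treated in the absence of feeders.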